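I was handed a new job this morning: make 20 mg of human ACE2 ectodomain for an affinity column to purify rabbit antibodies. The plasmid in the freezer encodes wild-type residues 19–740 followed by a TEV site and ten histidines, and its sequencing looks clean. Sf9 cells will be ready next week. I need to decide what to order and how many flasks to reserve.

What strikes me is that this plasmid hangs a C-terminal tag on a zinc carboxypeptidase. Over four days in the flask, ACE2 can chew off the very handle I need. I could get normal secretion and an almost empty nickel column, and nothing added at harvest would put the histidines back.

Does an antibody column need active enzyme? It doesn't, so I'll order primers for T371W today. That bulky side chain fills the substrate pocket, and the dimer and outer binding surfaces should survive. At around 10 mg/L, three liters leaves me some slack.

I could save the cloning by adding 1 mM EDTA at infection, but at 1 mg/L or less I'd be growing at least twenty liters. Adding it to the mutant as insurance would throw away the gain. Stopping at residue 615 would cost me the neck epitopes.

That yield estimate comes from a single design, and my linker may behave differently. I'll grow one small flask first and scale up only when its medium blots strongly with both anti-ACE2 and anti-His.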